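A glycan analyst would assume that a sugar chain unmoved by galactosidase has no terminal galactose. But I read that zebrafish egg chains can end in two linked galactoses, which resist the bovine testis enzyme and get scored as negative.

Similarly, antithrombin is used to report 3-O-sulfate on cell-surface sugars, yet binds only some of the motifs carrying it. A knockout can lose all staining and keep most of the modification. Both reagents are fussier than their job descriptions.

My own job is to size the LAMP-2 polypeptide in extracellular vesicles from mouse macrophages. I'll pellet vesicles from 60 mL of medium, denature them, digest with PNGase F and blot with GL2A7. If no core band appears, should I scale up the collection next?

I too would be trusting one reagent's silence about a variant it might not recognise. GL2A7 is my galactosidase or antithrombin, and stripped LAMP-2 my overlooked structure. I could waste weeks blaming yield.

In fibroblast lysates this clone can go blank after PNGase F, probably because binding requires glycosylation. Results differ between labs, and with vesicles I can only suspect it. So before collecting more, I'll split one preparation into digest and enzyme-free mock, and also probe LAMP-1 with C54H11. A blank mock would send me back to yield and handling. A good mock with shifted LAMP-1 would send me to a LAMP-2 tail antibody, whose isoform specificity and ability to detect the 40–50 kDa product I'd verify before sizing anything.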